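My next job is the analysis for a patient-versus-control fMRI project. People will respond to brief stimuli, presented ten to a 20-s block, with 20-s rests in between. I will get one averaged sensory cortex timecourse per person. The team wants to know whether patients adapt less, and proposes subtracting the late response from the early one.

What else could move that subtraction? Each stimulus leaves an undershoot, and in a linear model these stack up and drag down the late signal. Trimming them by about a third can lift the plateau by almost half, depending on parameters, with little onset change and no adaptation anywhere. Some real group gaps likely owe something to this.

So I need to see what happens after the block too. I'll take percent change against the mean of −4, −2 and 0 s from onset, then average 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset. I'll check those windows on the pooled curve and put confidence intervals on each group difference.

If offsets differ, my first move is to compare sustained responses in patients and controls matched on offset. A shrinking gap would send me to widely spaced single events, to see whether their summed undershoot differences predict it.

I'll report all three measures, and write that patients probably adapt less only if their higher plateau comes with comparable transients and either accompanies comparable offsets or withstands matching.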